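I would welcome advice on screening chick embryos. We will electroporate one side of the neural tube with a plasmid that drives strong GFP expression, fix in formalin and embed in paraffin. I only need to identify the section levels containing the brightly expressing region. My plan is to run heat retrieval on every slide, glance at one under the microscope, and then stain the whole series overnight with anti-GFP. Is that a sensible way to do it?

A dark slide at that quick glance could wrongly persuade you that embedding had destroyed the GFP, when retrieval itself may quench surviving fluorescence. You could then stain a whole series that you might have read directly.

Strongly expressed TagGFP2 and mScarlet can remain visible in vaccinia-infected mouse lung after two days of formalin and paraffin embedding. That makes your embryos worth a look, but outcomes differ among laboratories, and high expression is no guarantee. Test your material as follows.

1. Take neighbouring sections from a region known to express GFP and immunostain one. Leave the other unstained, together with a section from an embryo electroporated without the reporter.
2. Heat the two unstained slides to about 60°C, stopping when the wax melts. Try clearing any residue with two xylene changes of 3 minutes each, after making sure on an extra section that fluorescence withstands this.
3. Rehydrate for roughly 3 minutes per bath in 95% ethanol, 75% ethanol and distilled water.
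4. Apply aqueous antifade mountant with DAPI, without any retrieval, blocking or antibodies.
5. Find the neural tube by its nuclei on a widefield microscope. Bring the brightest GFP cells to just below saturation, and keep those settings for the control.
6. Look for fluorescence shaped like cells and clearly above that of the control neural tube. Material that lights up in both red and green is probably autofluorescent.

Now compare with the stained neighbour. A dimmer image of the same region is good enough for choosing levels. Missing many cells means you should use antibodies or frozen sections, while nothing by either method calls for checking expression and the antibody.

When the two maps agree, screen the series by native fluorescence, and retain adjacent sections for staining at levels that are weak, blank or hard to interpret.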